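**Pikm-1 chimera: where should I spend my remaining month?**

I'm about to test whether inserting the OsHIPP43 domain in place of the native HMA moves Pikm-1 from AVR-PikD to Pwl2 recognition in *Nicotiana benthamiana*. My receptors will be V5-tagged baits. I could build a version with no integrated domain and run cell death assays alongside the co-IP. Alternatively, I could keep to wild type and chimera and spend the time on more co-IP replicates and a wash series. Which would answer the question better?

**Best answer**

Take the first option. AVR-PikD still comes down with this chimera, yet doesn't activate it or bind detectably to the purified OsHIPP43 domain. It also comes down with Pikm-1 that has no integrated domain. Co-IP picks up association with any part of the bait, including through other proteins, so more replicates would just make a successful switch look reproducibly incomplete. Washing the band away wouldn't tell you about activation either.

Here is how I would use the month.

1. Make the deletion straight away by joining the CC domain directly to the NB-LRR domains.
2. Run each effector with four baits: wild type, chimera, deletion and an unrelated V5-tagged protein. Match the inputs.
3. Look at AVR-PikD with the unrelated bait first, because a band there means background sticking. If it is clean, compare chimera with deletion. Similar bands mean that the rest of the receptor is sufficient. A stronger or sole chimera band points to the new domain or to a deletion that has misfolded. A weak contribution from OsHIPP43 is possible, as it interacts with AVR-PikD in yeast two-hybrid assays.
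4. Infiltrate the chimera and Pikp-2 with Pwl2, with AVR-PikD and with no effector, then score cell death. This is the deciding experiment. Don't use Pikm-2, because the chimera fires with that helper even without an effector.
5. Check that AVR-PikD activates wild-type Pikm-1 with its helper, so that a green chimera patch can't be blamed on a faulty effector construct.
6. Read the scores alongside binding to the purified replacement domain. Expect Pwl2 to bind it, to come down with the chimera but not the wild type, and to trigger helper-dependent death.

If Pwl2 activates the chimera and AVR-PikD doesn't, keep the construct, report a switch and plan a separate resistance test.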